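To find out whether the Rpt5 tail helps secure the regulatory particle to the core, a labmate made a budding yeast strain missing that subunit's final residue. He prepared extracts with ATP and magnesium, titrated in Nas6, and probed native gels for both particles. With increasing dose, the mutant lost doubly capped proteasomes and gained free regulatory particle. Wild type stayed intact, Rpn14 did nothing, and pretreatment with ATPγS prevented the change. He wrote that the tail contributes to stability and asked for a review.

Accept the conclusion and write it up with the existing strain. A single-residue truncation causes trouble when it produces no response and that silence is taken to mean the tail is unimportant. This is the risk with Rpt2, whose contribution shows only after its whole three-residue HbYX motif is removed. Here the subunit is Rpt5, and the shorter deletion has already made the particles sensitive. Taking off two more residues is unnecessary for the question he asked.

The readout supports the usual interpretation. Free regulatory particle appears as the doubly capped band fades, which indicates dissociation, and immunoblotting avoids confusing that with defective gate opening. The wild-type, Rpn14 and ATPγS samples provide the appropriate controls.

In the figure, he should show every dose beside the untreated extract of the same strain and state exactly which allele he used. The text can say that shortening the Rpt5 tail weakens the interface. It should leave open whether Nas6 actively separates the particles or holds on to regulatory particles that have already detached.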